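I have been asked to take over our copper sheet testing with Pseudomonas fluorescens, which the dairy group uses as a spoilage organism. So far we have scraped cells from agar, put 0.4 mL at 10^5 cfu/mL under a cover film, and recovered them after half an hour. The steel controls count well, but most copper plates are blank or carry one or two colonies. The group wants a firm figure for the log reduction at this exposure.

I need more survivors, so I will load more cells. An overnight broth would be the easy source, but liquid-grown E. coli is harder to kill on copper than agar-grown, and my organism may be too. I will scrape extra plates, suspend in 1/500 nutrient broth and keep the half hour. Pre-culture and contact time are the settings most likely to move my answer.

Would the extra cells mop up the copper? A binding calculation suggests so, yet with E. coli the log reduction stays roughly level from 10^5 to 10^9 cfu/mL, possibly because the metal keeps supplying ions.

With R = log10(control count / copper count), I expect survivors = density × volume × 10^(−R). If R is near 4, then 10^8 cfu/mL leaves about 4,000 per coupon.

The evidence is thin, laboratories disagree, and Pseudomonas needs its own check. I will run 10^7, 10^8 and 10^9 cfu/mL together from three independent cultures and regress R on log10 density. The slope's confidence interval must exclude any change that matters to us. Blank plates give only lower bounds on R, and my report will list the raised inoculum as a modification.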